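# Assaying a kinase autophosphorylation that happens during folding

When a kinase phosphorylates its own serine during folding, purified wild type can be useless for assaying that step. Cold expression in bacteria lowers the starting phosphoserine, but ATP then adds essentially none, even though the band shifts. Phosphatase-treated mature kinase also fails. Use a cold-expressed mutant with an acidic residue replacing the right activation-loop tyrosine, which does gain phosphoserine with ATP.

The likely reason is that the acidic residue mimics a phosphotyrosine needed first, which cold expression may also suppress.

This holds for Ser97 of DYRK1A made in E. coli Rosetta(DE3)pLysS. The usual preparation remains right for measuring substrate phosphorylation, or when a dephosphorylated kinase readily rephosphorylates your site.

1. Make Y319E with N-terminal GST and C-terminal Twin-Strep tags. Y319D also responds. Leave Tyr321 intact, because acidic substitutions there cause aggregation.
2. Express from a cold-shock vector with 1 mM IPTG for 24 hours at 6 °C, so that the protein starts low in p-Ser97.
3. Purify on Strep-Tactin and then glutathione resin, leaving the protein on the beads.
4. Suspend 0.5 pmol kinase in 100 µl of 5 mM MOPS pH 7.2, 2.5 mM β-glycerophosphate, 5 mM MgCl₂, 1 mM EGTA, 0.4 mM EDTA and 2 mM TCEP.
5. At 37 °C, incubate with compound (1% DMSO) for 30 minutes, with 0.1 mg/ml BSA for another 30, and then with 100 µM ATP for two hours. Include vehicle and no-ATP controls.
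6. Elute in SDS-urea buffer and blot for p-Ser97, phosphotyrosine and total kinase.
7. Calculate activity as (compound − no ATP)/(vehicle − no ATP), and fit a four-parameter logistic curve.

Compare hits across serine, tyrosine and peptide phosphorylation. On this mutant, a conventional inhibitor can block all three, whereas a folding-selective one can spare tyrosine and leave peptide phosphorylation untouched at over 100 times its serine IC50. The blot and peptide assays are not like-for-like, since detection, substrate and pre-incubation differ, but format is unlikely to explain so large a gap.

If you work on another kinase, check before screening that your preparation is soluble, starts low in phosphate at your site and gains it with ATP, alongside wild type. The first thing to try is cold expression with glutamate or aspartate at each prerequisite phosphorylation site.

The mutant can be two- to threefold less sensitive than wild type to an inhibitor in peptide assays, so treat potency values as provisional. By default, assay cold-expressed Y319E, then confirm hits on wild type by adding compound before cell-free translation or before induction in cells.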